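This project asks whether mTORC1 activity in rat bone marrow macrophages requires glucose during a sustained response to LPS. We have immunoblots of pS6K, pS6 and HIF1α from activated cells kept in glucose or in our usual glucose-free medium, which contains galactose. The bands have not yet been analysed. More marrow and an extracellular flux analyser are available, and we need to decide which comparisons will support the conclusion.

A pS6K band reflects the cell's energy supply, which can remain adequate after glucose is gone. In activated mouse dendritic cells, replacing glucose with galactose raises respiration enough that AMPK stays off and leaves mTORC1 running. Our existing blots could therefore hide a real dependence. **The primary comparison will be 10 mM glucose against reduced glucose with no other sugar supplied.**

1. We will give fresh cultures LPS for 8 hours in normal medium, since early activation needs glycolysis.
2. We will wash them into media made with dialysed serum and 10, 5, 2, 1 or 0 mM glucose. Further wells will receive 10 mM galactose alone, both sugars at 10 mM, or 10 mM glucose with 20 nM rapamycin.
3. About 20 hours later, we will measure viability and blot pACC, pS6K, pS6 and HIF1α together.
4. We will call mTORC1 glucose-dependent if pS6K and pS6 fall towards the rapamycin level in viable cells as glucose drops. An accompanying rise in pACC will indicate AMPK activation.
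5. We will calculate glycolysis as basal acidification minus acidification after 2-deoxyglucose, and ATP-linked respiration as basal oxygen consumption minus consumption after oligomycin. If galactose lowers the first and raises the second while pACC stays level, we will attribute its preserved pS6K to compensation.
6. We will check that wells with both sugars resemble those with glucose alone, to exclude a direct effect of galactose.
7. We will assess HIF1α activity through Phd3 mRNA, because Hif1a mRNA does not follow the protein. Loss of HIF1α will not count as evidence of mTORC1 inhibition, since HIF1α can have a separate need for glucose.

The expected pattern comes from qualitative blots of mouse dendritic cells about a day after activation, and rat macrophages may differ. If they cannot compensate through respiration, galactose may activate AMPK too, so we will read pACC before interpreting that arm.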